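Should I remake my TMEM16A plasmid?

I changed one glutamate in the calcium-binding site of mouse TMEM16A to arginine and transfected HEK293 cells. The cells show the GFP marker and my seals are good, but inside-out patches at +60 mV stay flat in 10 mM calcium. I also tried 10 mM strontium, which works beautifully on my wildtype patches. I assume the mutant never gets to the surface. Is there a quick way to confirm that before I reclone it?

Try millimolar cadmium before you reclone. Your flat traces are also what a properly delivered channel with a damaged calcium site would give. Calcium and strontium are both hard ions that favor oxygen ligands, so your charge reversal can defeat them together. Strontium's strength on wildtype tells you nothing about its strength on this mutant.

You want the ion that suffers least from the mutation. Cadmium is roughly 1,000 times weaker than calcium on wildtype, but it has softer coordination chemistry and can open mutants that ignore both your ions. That includes arginine mutants, so you needn't engineer a cysteine.

Make up 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES at pH 7.2. Leave out EGTA, and don't economize with 100 µM, which barely opens wildtype. On a fresh patch, run calcium first and cadmium last, then wash. Repeat on untransfected cells.

A reversible current found only in transfected patches means your mutant reaches the membrane and opens, although that current may not be maximal. If you still see nothing, the question stays open, especially if the patch had time to run down.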